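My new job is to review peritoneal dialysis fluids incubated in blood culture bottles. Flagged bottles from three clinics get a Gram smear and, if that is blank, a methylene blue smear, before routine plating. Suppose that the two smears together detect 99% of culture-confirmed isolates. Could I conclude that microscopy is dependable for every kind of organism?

I would be pooling results from two tests with one prerequisite. Shared blind spots survive repeated testing, and an average can conceal them. A milled drug can likewise pass three physical tests while much of it has been lost, probably to heat and shear, because none measures intact drug.

Both my smears require cells in a drop. Plentiful, easily seen bacteria could supply the 99% while I overrate detection of something rarer.

In adult blood cultures, limited evidence puts yeasts, mainly Candida albicans, at about half of what Gram and Wayson both miss, perhaps through sparseness or clumping. For dialysis fluid I can only suspect this. Before concluding anything, I will calculate each group's miss rate after the first smear and after both, against culture, pooling years if yeasts are few.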